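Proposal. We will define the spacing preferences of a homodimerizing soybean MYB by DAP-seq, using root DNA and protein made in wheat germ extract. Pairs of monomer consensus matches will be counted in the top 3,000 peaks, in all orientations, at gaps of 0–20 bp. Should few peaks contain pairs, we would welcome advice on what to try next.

Review. Your whole survey rests on recognizing one signature under different circumstances. If circumstances alter that signature, a change of form reads as a loss. Blots of the enzyme PTEN suffer from this: one kind of oxidation makes its signal fade, probably by obscuring the antibody's target, though the protein remains.

Close packing of subunits could do to your search what oxidation does to that blot. A low count might then persuade you that this MYB seldom binds as a dimer.

At gaps of about 0–1 bp, one half can adopt different base preferences, putting even the most abundant dimeric site beyond a consensus search. Permitting a mismatch is unlikely to help, and 3,000 peaks undersample long motifs. Make your next step high-throughput SELEX on full-length protein with long random inserts, allowing several unconstrained dimer matrices per arrangement. Measure their enrichment over shuffled peaks, then change the informative bases in any altered half and rescan. Accept that half only if matches fall steeply, since otherwise the normal half may explain the enrichment.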